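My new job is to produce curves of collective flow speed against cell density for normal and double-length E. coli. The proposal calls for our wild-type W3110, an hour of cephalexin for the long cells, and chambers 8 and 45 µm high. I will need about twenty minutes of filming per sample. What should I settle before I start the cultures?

Flow speed in a dense suspension reflects how cells stick as well as how they are shaped. Experience with wild-type W3110 says cephalexin can increase clumping a great deal, so the proposal risks changing both at once.

I'll use Δflu for both curves. It lacks Antigen 43 and has worked for this purpose, even if the adhesin's part in the drug-induced clumping is only a guess. I'll grow it in tryptone broth at 34 °C to OD600 0.7, with 0.01% cephalexin in one flask for the final hour.

I mustn't let healthy swimming reassure me. After identical washes, I'll match the samples at my top volume fraction and watch all twenty minutes, counting knots of cells that outlast the swirls. If I find them, I'll try clearing debris or elongating without the drug, then look again.

My density axis must be volume fraction, since each long cell occupies about twice the space. The long-cell curve should rise more slowly at 45 µm and overlap the other at 8 µm. I'll request the mutant today.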